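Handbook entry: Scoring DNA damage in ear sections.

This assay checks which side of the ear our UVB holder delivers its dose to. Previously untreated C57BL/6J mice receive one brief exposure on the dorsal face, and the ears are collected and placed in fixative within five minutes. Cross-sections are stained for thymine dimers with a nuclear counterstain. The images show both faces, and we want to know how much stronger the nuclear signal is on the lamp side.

The usual approach compares the exposed face with the shaded one, which misleads if treatment shifts the reference. That can happen with dermal melanin after weeks of one-sided UVB, when the shaded face loses pigment and each face and their sum must be compared with shams. Here, ears are fixed minutes after a single exposure. Dimers form directly where light is absorbed, and there has been no time for pigment to change. Use the ordinary within-ear comparison.

1. Image both faces with identical settings, so that brightness is comparable. Include the routine negative staining control to establish background.
2. Outline the epidermis and dermis separately on each side, because UVB weakens with depth.
3. Measure background-corrected signal per nucleus, so that cell density does not drive the result.
4. Subtract the shaded value from the exposed value for each layer. Pairing within a section limits staining variation.
5. Average within each mouse, since the animal is the independent unit, and report the mean difference with its confidence interval.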